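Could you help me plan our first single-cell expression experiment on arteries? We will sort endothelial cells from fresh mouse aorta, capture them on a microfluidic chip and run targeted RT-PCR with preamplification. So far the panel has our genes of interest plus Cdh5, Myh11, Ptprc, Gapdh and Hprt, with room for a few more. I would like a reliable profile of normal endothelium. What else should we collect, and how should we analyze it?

The most useful addition is smooth muscle from the same aortas. Your endothelial cells may all amplify a little Myh11, in which case rejecting positives would cost you the experiment. Support for this is still slim, but muscle cells will show you what full expression looks like.

Give your spare slots to Gpr116 and Eltd1 for endothelium and Lgr6 and Mrgprf for muscle. Choose intron-spanning assays throughout.

After the run, take chambers with one visible cell, both housekeeping genes and no Ptprc. Graph Myh11 for the two populations before excluding anything else. If most candidates have a weak signal, draw a line midway between the median Ct values, as long as it passes through a clear gap. Accept Cdh5-positive cells on the high-Ct side, including those without Myh11, and set overlapping cells aside.

Those you accept should generally show the added endothelial pair and little of the muscle pair. High levels of both point to a doublet.

Finally, record what each filter removes and see whether your profile holds when the line moves a cycle or two.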